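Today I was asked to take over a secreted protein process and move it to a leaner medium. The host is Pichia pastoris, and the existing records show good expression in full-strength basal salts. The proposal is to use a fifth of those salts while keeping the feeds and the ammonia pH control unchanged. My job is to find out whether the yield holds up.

It is tempting to assume that an unchanged ammonia line means unchanged nitrogen. But the starting reserve is set by how much phosphoric acid I neutralize, so it will drop from around 350 mM ammonium to around 70. The pump only answers to pH.

My first decision, then, is to weigh in 5 to 6 g/L ammonium chloride with the other salts, and only afterward bring up the pH. Otherwise I risk a sudden burst of proteolysis that takes all the product. Checking once a day could miss the whole event, and I might blame an empty harvest lane on poor expression.

To tell those apart, I'll collect supernatant at intervals of a few hours, beginning with the glycerol feed, and run it reduced. A band that comes and goes means degradation. I'll measure ammonium as I sample and add more before it runs out.

This remedy comes from practical experience, with no established mechanism. If we go much beyond 55 g/L dry weight or a day of induction, I must revisit the dose, along with phosphate, potassium and magnesium.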